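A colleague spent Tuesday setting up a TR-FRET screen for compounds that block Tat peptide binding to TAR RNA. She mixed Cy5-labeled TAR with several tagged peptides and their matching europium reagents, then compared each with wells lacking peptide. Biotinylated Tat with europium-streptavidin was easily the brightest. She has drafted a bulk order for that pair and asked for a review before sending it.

This signal arises whenever europium sits near Cy5, whether or not Tat occupies the TAR bulge. With streptavidin on either partner, much of it can be nonspecific, so real inhibitors would look inactive. She should hold the order and check that bulge-deleted RNA, arginine-substituted peptide and excess unlabeled Tat each push the 665/615 nm ratio toward background. If the signal persists, she should repeat those tests with FLAG-Tat, europium anti-FLAG and a short Cy5 hairpin. That combination is dimmer, but inhibitors can displace it. Signal loss should decide her purchase.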